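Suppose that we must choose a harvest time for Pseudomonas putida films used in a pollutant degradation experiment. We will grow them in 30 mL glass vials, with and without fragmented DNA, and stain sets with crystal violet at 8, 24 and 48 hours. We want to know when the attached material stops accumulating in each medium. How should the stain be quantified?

The samples will differ in physical condition as well as in amount. If condition decides how much gets into the measurement, each sample is undercounted by its own margin. Hospital statistics show the same logic. Where heart attack deaths in the emergency department are billed as outpatient visits, they drop out of inpatient records, and that country's mortality looks lower than it is.

Here the omitted cases would be dye molecules that never enter solution. Ethanol, the usual choice, can leave more of them in films grown with short DNA. Whether older films also retain more is only a suspicion, but if they do, the curve will flatten too soon and we will harvest too early. Close agreement among replicates would give no warning.

Since ethanol recovery can vary with treatment, measure two fractions at every time. Elute for one hour in 5 mL of ethanol, drain, and elute the same vials for another hour in 5 mL of 10% acetic acid. If colour persists, repeat the acid step for all groups. Read at 570 nm, convert to mass with a standard curve for each solvent, and choose the harvest time from the summed dye.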